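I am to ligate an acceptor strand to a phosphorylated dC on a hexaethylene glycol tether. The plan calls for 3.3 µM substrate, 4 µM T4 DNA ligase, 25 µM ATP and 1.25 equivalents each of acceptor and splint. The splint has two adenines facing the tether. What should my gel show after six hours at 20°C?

Stranded adenylate is the usual fear, but my ATP is under the 33 µM ceiling.

What catches my eye is a stiff segment set across from a floppy one. That causes trouble when the stiff part holds the ends farther apart than the floppy part can stretch. It is probably why six stacked adenines, at about 29 Å, almost abolish ligation across this tether, while six thymidines, which can loop out, work reasonably well.

But I have only two. They span 18.6 Å, and the tether typically spans about 19 Å, so they fit even when fully stacked and nothing needs to loop out. Two is the best length for this tether. I'll use the splint as supplied, and expect roughly 80 to 90% product.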